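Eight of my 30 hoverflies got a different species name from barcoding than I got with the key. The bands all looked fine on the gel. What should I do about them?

Keep both names for now and check the sequences, since a good band only shows that something amplified. Look for clean chromatograms and no stop codons, then search BOLD and compare the top several species.

If the two names are close relatives, either the keying slipped or COI cannot separate them, as often happens in Sphaerophoria and Melanostoma. Rekey those flies, checking male genitalia where needed, and favour morphology when species share barcodes. Distrust matches below about 98% or resting on one record. Even a perfect hit can be misnamed, so check that it groups with independently identified members of its species, and that the species you keyed has COI records at all.

If the names are very different, especially if they match other flies in your batch, suspect swapped tubes or contamination and re-extract from a fresh leg alongside a blank.

Record any still unresolved to genus or species group, and send the specimens to a hoverfly recorder.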